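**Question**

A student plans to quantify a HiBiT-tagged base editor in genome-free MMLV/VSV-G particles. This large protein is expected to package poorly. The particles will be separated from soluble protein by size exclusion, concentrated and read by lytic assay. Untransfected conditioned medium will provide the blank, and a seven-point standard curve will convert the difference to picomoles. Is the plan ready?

**Model answer**

Most readers would worry about free editor contaminating the sample, but size exclusion deals with that.

The weakness is that sample and blank differ by a whole package, although the claim concerns one small piece. Bulk material can have effects regardless of its particular identity, and such a comparison assigns them all to the piece. Fly researchers meet this when an overexpressed protein shifts day and night activity relative to parental flies. Unrelated proteins can shift it too, possibly through the burden of making them.

Here the package is the particle and the piece is HiBiT. Any particle signal would be converted into picomoles of editor, making failed loading look like modest success.

The plan is not ready, because untagged MMLV/VSV-G particles do give lytic signal, while conditioned medium reads negligibly. The cause is unproven. This background can be about 1% of an abundant tagged protein's reading, but all of a scarce one's.

The student should add about three independent preparations with untagged editor, processed identically, and measure capsid by p30 ELISA. After subtracting buffer, calculate S = T − U × (Pt/Pu), where T and U are tagged and untagged readings in the linear range, and Pt and Pu their capsid inputs. Unless S exceeds three standard deviations of the untagged preparations at that input, report the editor as undetected above particle background.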